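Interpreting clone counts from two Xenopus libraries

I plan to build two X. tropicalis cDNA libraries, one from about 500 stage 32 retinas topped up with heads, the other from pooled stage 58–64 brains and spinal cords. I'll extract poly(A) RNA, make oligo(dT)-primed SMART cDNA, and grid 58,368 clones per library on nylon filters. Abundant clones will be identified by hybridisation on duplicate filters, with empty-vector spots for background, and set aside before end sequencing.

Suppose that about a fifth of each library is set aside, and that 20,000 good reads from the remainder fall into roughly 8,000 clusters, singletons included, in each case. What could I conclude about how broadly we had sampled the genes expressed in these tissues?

Let's first ask whether those clusters really represent frog nuclear genes. Ribosomal and bacterial RNA could carry through, but poly(A) selection and oligo(dT) priming both work against them. Mitochondrial transcripts survive better because they are polyadenylated. However, these and residual rRNA are a few abundant sequences, just what our hybridisation screen removes. Any that escape consume reads but collapse into few clusters. To explain thousands of clusters we would need heavy, diverse bacterial contamination, which is unlikely in poly(A) RNA from dissected neural tissue and heads.

Next we need to convert clusters into genes. Truncated cDNAs, alternative ends and non-overlapping reads can split one gene across several clusters. That could plausibly lower our count by tens of percent, but would still leave thousands of genes. Mapping to the genome will give us the correction.

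Now we look at depth. We have only 2.5 reads per cluster, and expression is very uneven, so many clusters will be singletons. If, for illustration, 5,000 were, about one further read in four would still open a new cluster. Setting aside a fifth of the clones improves our sampling of the rest by only 1.25-fold.

We can conclude that each library gives a broad but unsaturated sample, roughly 5,000 to 7,000 genes, favouring moderately and highly expressed transcripts and missing many rare ones. We should add back representatives of the abundant clones and describe the first library as retina plus head. Similar cluster counts show similar diversity at this depth, without establishing that the tissues express equally many genes.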